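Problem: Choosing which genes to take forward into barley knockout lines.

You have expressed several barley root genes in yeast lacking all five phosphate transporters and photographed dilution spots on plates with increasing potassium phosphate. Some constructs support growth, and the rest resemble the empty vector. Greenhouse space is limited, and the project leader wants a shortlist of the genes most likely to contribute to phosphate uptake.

Check first: The photographs cannot yet justify dropping the nongrowers. Those plates required each protein to meet all of the cell's phosphorus needs, which a real but weak transporter may be unable to do. Retest with and without 1 mM glycerol-3-phosphate (G3P), an organic source that maintains basal growth and can let partial activity show.

Remedy:

1. Make phosphate-free yeast nitrogen base with ammonium sulfate, dropout mix, 2% glucose and 1.5% agarose, at pH 5.8. Use a glucose-active promoter. Exclude galactose if the host carries galactose-inducible PHO84.
2. Add 0, 0.1, 1 or 10 mM KH₂PO₄, equalizing potassium with KCl. Split each batch, and bring one half to 1 mM filter-sterilized G3P after cooling.
3. Grow selective precultures on 1 mM G3P to an OD₆₀₀ of 1. Wash, then withhold all phosphorus for four hours.
4. Spot 5 µL of tenfold dilutions from an OD₆₀₀ of 0.5. Every plate needs the mutant with empty vector, the mutant with a known transporter, and wild type with empty vector.
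5. Incubate at 28°C for about three days with G3P and up to six without it. Compare candidates with the empty-vector mutant on the same plate, at the concentrations that best separate the controls.
6. Confirm in liquid with 1 mM G3P and 1 mM phosphate, using at least three biological replicates. Growth over about 28 hours and total phosphorus per dry mass, in washed cells collected at an OD₆₀₀ of 1, should both exceed the vector values.

Building the shortlist: Keep genes that clearly rescue without G3P, which need no supplemented retest. Add those with a phosphate-dependent advantage only on G3P as probable weak transporters. An equal advantage at zero phosphate does not qualify.

Limits: The supplement has been tried on few proteins, and its dose is not optimized. Settle costly decisions with radiolabeled uptake. Yeast activity does not guarantee a phenotype in barley.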